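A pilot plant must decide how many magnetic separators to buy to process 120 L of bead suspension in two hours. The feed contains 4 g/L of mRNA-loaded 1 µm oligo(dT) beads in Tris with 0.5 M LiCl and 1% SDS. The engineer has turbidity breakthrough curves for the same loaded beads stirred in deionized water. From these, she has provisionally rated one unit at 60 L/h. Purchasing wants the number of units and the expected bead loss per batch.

Remeasure capture with dispersed, loaded beads in the process buffer before calculating either figure.

**Question 1. Why can the water rating not support the purchase?**

It probably describes much larger particles than the plant will handle. At this concentration, loaded beads in water can reach about 6 µm within minutes despite vigorous stirring. In the high-salt SDS buffer they remain near 1.1 µm. Salt screening predicts the opposite, probably because it overlooks linking by RNA and stabilization by SDS. Agglomerates are captured more easily and produce less turbidity per unit mass, so the curves may overstate throughput and understate losses.

**Question 2. How should the engineer obtain a usable rating?**

She should prepare the feed at 4 g/L in process buffer and probe-sonicate it before each run, treating 0.4 L portions for one minute at about 50 kW/m³. Power density is calibrated in water as P/V = ρ·cp·ΔT/Δt, the product of density, specific heat capacity and heating rate. She should check binding capacity afterward.

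Next, she should size the stirred feed immediately and every five minutes, confirm single beads microscopically, and record breakthrough at several flows. Sizing continues throughout, with renewed sonication if the median rises. The turbidity calibration must also use dispersed beads in buffer. These checks matter because the expected sizes come from a single bead and RNA combination.

**Question 3. How do the new curves determine the order?**

She selects the highest flow Q that meets the recovery target and finds the feeding time t left within two hours after allowing for emptying the units before breakthrough. The number required is 120 L/(Q·t), rounded up. Each batch contains 480 g of beads, so the loss at this stage is 480 g × (1 − η), where η is the overall captured mass fraction. Washes and elution need separate measurements before she quotes a total loss.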